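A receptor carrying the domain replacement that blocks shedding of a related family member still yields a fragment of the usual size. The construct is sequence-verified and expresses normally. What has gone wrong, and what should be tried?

Most likely nothing is wrong with the construct, and this receptor is simply cut differently from its relative. Sheddases often depend more on an accessible stretch near the membrane than on a particular sequence, so a protective swap doesn't always transfer. I'd consider these causes, in order:

- The cleavage site is still there, or the junction created a new one. Check how much flexible stalk remains, then extend the replacement up to the transmembrane domain or delete the remaining linker.
- A different protease is responsible. Another metalloprotease or a furin-like convertase may cut outside the replaced region. Identify it by inhibition and knockdown, then alter its site.
- The fragment isn't from shedding. Overexpressed receptors can leave stable stubs in lysosomes or be clipped after lysis. Lower expression or harsher, faster lysis should reduce these.

The quickest test is to run wild type and mutant with vehicle, a metalloprotease inhibitor (10 to 25 µM GM6001), a furin inhibitor, or 100 nM bafilomycin. Allow several hours to overnight for existing fragment to turn over, and include the wild-type relative as a positive control for GM6001. Lyse an extra well directly in hot SDS buffer, and blot concentrated medium for the ectodomain if you can.

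Ectodomain in the medium that disappears with GM6001 means true shedding, so redesign the stalk. Sensitivity to furin inhibition or bafilomycin points to convertase or lysosomal processing, respectively, while loss in hot SDS means a lysis artifact.

If that leaves it unclear, map the fragment's N terminus by mass spectrometry or scan the stalk with short deletions. Check that any new mutant reaches the surface and binds ligand, because a receptor stuck in the ER can also look uncleavable. Keep the native domains where possible and check binding to known co-receptors too, since a swap can disrupt it and alter signaling independently of shedding.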